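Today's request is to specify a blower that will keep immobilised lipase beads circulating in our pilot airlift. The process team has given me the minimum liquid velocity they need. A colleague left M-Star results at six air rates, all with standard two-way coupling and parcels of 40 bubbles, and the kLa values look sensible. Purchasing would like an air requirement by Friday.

Reading the air rate straight off these results could make me oversize the blower. M-Star's default has scaled parcel force by the square root of bubble count, so 40 bubbles push like six. That would cut circulation nearly in half while hardly moving kLa. I'll check the third-law coupling exponent, set it to 1 and rerun, confirming velocity against one individually tracked case before sizing anything. This should work for our pilot vessel. I'll still watch for surface instability and gas fractions above one, especially if we reuse the setup at industrial scale.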